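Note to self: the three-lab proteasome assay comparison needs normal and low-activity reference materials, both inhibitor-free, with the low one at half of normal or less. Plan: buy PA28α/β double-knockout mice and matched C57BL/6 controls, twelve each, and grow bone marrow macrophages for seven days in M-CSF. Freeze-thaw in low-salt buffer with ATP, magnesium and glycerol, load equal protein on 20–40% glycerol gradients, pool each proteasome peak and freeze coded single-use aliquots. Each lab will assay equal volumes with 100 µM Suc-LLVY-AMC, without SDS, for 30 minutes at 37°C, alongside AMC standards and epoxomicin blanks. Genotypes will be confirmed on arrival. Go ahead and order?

The low material must have no more than half the normal activity in this particular assay, so the purchase depends on PA28α/β supporting at least half of the Suc-LLVY-AMC cleavage in the control pool. PA28 strongly stimulates peptide hydrolysis by 20S proteasomes, which makes the knockout attractive. However, removing it leaves both the catalytic core and the 19S regulator available.

ATP, magnesium and glycerol preserve 26S proteasomes, whose gates are opened by that 19S regulator. Without SDS, free 20S is largely latent, so 26S complexes are likely to provide much of the signal in both genotypes. Low salt favors retention of PA28 complexes, and some difference is possible. Still, the macrophages receive no interferon to raise PA28 expression, and loosely bound activator may dissociate during the gradient. Nothing in the plan supports expecting a twofold gap, and the two pools could be nearly indistinguishable, although results on how much PA28 loss changes cleavage differ between laboratories.

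The listed controls do not reduce that risk. Genotyping establishes that the genes are disrupted, AMC standards put the laboratories on a common fluorescence scale, and epoxomicin blanks account for other proteases without contaminating the stocks. They would document an inadequate difference only after twenty-four mice and the preparation time had been spent.

A knockout pilot could settle the matter, but the comparison has no stated need for PA28 biology. It needs two inhibitor-free materials with different activities. Because each laboratory assays equal volumes, a lower proteasome concentration supplies that difference directly. Diluting part of a normal pool to about one third leaves a margin below the limit, and using the same buffer, with matching glycerol and ATP, keeps the assay conditions comparable.

Do not order the knockouts. Buy only enough C57BL/6 mice for one normal pool and make the low material from it by dilution. Since dilution and freezing may not preserve activity proportionally, assay a thawed trial aliquot of each before dispensing the batch. Proceed if the low one is readily measurable and at most half of normal, and otherwise adjust the dilution.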